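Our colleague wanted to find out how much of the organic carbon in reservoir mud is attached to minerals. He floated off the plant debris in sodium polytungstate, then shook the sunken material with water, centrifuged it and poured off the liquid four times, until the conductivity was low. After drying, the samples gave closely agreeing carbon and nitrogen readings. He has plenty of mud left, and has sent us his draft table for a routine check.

The table probably understates mineral-associated carbon, and close replicates would not reveal that. Polytungstate loads the mud with sodium. Once rinsing lowers the salt concentration, particles can disperse and organic matter can dissolve, and faster spinning will not retrieve what has dissolved. In topsoil, a few washes can remove around a tenth of all the carbon. The size of the loss in reservoir mud is uncertain, so he should measure it against unwashed replicates.

For the repeat, he should test the reagent powder for C and N and choose a low-nitrogen grade, because ordinary polytungstate can push nitrogen recovery above 100%. After the last separation, he should draw off the liquid and dry the pellet as it is, with any transfer water, at about 50 °C. Once its mass is constant, he should weigh it, grind all of it and remove any carbonate by acid fumigation of weighed subsamples.

Multiplying measured carbon by the salt-inclusive mass and dividing by the starting dry mud mass gives the pool. Adding the debris carbon lets him check recovery against bulk mud.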